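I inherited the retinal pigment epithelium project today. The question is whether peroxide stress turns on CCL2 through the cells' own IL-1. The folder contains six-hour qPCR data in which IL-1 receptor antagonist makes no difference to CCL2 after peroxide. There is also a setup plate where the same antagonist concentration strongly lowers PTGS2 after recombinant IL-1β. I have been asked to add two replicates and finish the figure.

More replicates won't tell me whether that concentration can stop IL-1 from inducing CCL2. I only know about PTGS2. If CCL2 plateaus at a much lower ligand dose, a trickle of signaling could sustain it even if IL-1 were essential.

So I need six-hour IL-1β curves for both genes, diluted until CCL2 stops responding. Placing the inhibited PTGS2 value on its own curve will tell me roughly how much activity got through, and whether that still saturates CCL2.

Then comes the deciding plate. I'll use enough IL-1β to maximize CCL2 and cover likely endogenous exposure, and raise the antagonist until CCL2 itself is near resting level, checking viability as I go. With that dose I'll rerun vehicle, peroxide and IL-1β, each alone and with antagonist.

I'll also try IL-1 knockdown, measuring protein in cells and supernatant, though leftover cytokine could fool me in the same way.

I can argue for receptor independence only if the peroxide response survives proven CCL2 blockade. Until then, my legend must say that a contribution hasn't been excluded.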